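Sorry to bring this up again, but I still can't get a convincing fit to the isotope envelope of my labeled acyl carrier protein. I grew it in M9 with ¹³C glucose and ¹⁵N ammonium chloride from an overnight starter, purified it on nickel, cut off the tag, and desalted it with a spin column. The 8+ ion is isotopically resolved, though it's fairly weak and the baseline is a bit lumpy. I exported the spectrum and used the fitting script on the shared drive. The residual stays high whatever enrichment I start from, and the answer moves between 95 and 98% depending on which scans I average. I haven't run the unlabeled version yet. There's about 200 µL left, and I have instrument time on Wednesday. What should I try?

Weak signal and overlapping adducts are my best bet, since the answer changes between scans. Running the unlabeled protein first on Wednesday will help separate the causes.

1. Improve the spectrum. Acyl carrier protein holds on to metal ions, so desalt 50 µL by reversed phase, preferably online. Aim for 10 µM, average the whole peak and subtract the baseline.
2. Check the formula if a clean unlabeled spectrum also fits badly. Include leftover tag residues and, for the holo form, phosphopantetheine (340 Da unlabeled). If the mass matches, suspect the script's settings.
3. If only the labeled envelope misfits, with a low-mass tail, suspect uneven labeling from an unlabeled starter and fit two populations.
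4. If the labeled peaks are offset instead, check the script's masses against emass, and switch if they disagree. MATLAB's isotopicdist, if it uses that, can misplace peaks near full enrichment.

Failing that, digest 10 µg with Glu-C and fit several peptides, whose envelopes are much simpler.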